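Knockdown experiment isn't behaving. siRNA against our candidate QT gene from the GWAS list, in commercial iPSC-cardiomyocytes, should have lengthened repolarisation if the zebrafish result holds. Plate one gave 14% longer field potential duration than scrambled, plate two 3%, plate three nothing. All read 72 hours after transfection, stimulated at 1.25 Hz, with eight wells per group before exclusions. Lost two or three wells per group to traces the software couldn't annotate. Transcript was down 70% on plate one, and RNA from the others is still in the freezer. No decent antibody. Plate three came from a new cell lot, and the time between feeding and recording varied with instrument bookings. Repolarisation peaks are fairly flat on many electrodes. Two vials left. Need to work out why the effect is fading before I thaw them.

My best bet is that plate one overstated the effect. With five or six wells per group and flat repolarisation peaks, misplaced annotations could produce 14%, and the excluded wells may be the most prolonged ones. Weaker knockdown on the later plates comes next, followed by feeding time and cell lot, although the lot can't explain plate two.

Before thawing, I'll do three things:

- I'll reanalyse all three plates blind, using only electrodes with a clear peak and comparing each with its own pretransfection baseline where available. I'll confirm 1:1 capture and inspect excluded traces for afterdepolarisations. If the 14% collapses, there was no effect to fade.
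- I'll run qPCR on all three RNA sets together. If knockdown tracks the effect, delivery needs fixing, starting with fresh siRNA and a dose titration. If all are near 70%, delivery isn't the explanation.
- I'll compare feeding intervals and scrambled well durations across plates, since pH, temperature and evaporation can shift repolarisation as much as my effect.

Then I'll thaw one vial, with at least 12 wells per group in randomised positions, using scrambled and two independent siRNAs. I'll wait for stable baselines, feed four hours before every recording and equilibrate for 20 minutes at 37 °C with CO2. I'll record spontaneous beating first, then pace at 1 Hz or slower if the intrinsic rate allows, since faster pacing can lose capture in the most prolonged wells. Recording at baseline and days 3, 5 and 7 will allow for a long-lived protein, which matters without an antibody. Finishing with about 3 to 10 nM dofetilide will show whether I can detect modest prolongation and may expose reduced repolarisation reserve. If the peaks stay flat, I'll switch to a voltage dye or local extracellular action potential recording.

The second vial is for replication. If knockdown is good, dofetilide works and there is still no effect, I'll consider CRISPRi or a knockout, because the remaining 30% of transcript may be enough, or the zebrafish result may not carry over.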